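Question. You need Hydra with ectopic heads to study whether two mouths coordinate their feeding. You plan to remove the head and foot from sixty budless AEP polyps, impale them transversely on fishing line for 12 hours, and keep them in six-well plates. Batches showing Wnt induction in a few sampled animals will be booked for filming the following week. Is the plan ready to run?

Model answer. Batches are accepted on an intermediate sign, although filming requires a finished structure. Such signs overstate success, because they can appear when a more demanding step fails. In nematode embryos, for example, gut nuclei can reach the positions expected after cell rotation although the cells have never turned.

Here Wnt induction would certify animals that will offer no second mouth to film. AEP, Basel and 105 all activate Wnt genes after this injury, but AEP forms essentially no ectopic heads. The test confirms only a response to wounding.

The plan therefore needs revising. Use Basel, or alternatively 105, with the same amputations and impalement. Count ectopic tentacles on day four in a pilot, and note how many animals develop complete heads before booking, since some produce only a tentacle. If the mouths should lie at opposite ends, thread lengthwise for 12 hours and then remove the oral half, because a regenerating oral end suppresses aboral heads even in Basel.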